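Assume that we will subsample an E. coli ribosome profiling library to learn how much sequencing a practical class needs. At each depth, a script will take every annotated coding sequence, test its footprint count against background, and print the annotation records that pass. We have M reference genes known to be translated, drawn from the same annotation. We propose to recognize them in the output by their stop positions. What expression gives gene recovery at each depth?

Use recovery = K/M, where K is the number of reference genes whose chromosome, strand and stop appear in the output. This follows from how the records are made.

In general, a call of length P nested in frame within a gene of length G shares that gene's stop, yet covers only P/G of it. A caller that selects its own starts can make this ratio small. Ribo-TISH often does so on bacterial data at default settings with the best call retained per start, which is why its recovery should be scored at 70% reciprocal overlap.

Here, however, the script prints existing annotation records. Sequencing depth affects whether a record is printed, but cannot move either end. For each printed gene, P = G and the overlap is also G. Both coverage fractions are therefore G/G = 1, and the match satisfies any overlap threshold we might choose.

Counting shared stops thus counts whole genes. Calculate K/M for every subsample, and choose the class's sequencing depth from that curve.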